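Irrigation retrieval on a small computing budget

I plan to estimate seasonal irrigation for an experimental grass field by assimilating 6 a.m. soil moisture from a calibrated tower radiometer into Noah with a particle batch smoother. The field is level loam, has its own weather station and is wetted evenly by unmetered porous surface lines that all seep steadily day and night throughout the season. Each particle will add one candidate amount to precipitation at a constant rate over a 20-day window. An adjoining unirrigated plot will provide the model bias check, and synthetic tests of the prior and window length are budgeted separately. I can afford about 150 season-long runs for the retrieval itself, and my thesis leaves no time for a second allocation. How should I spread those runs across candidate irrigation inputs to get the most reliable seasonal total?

A 6 a.m. radiometer reading reflects water in the top few centimeters, so it usually depends on how recently a field was watered as well as how much it received. A small application just before dawn can look like a large one two days earlier. That would normally be a reason to spend runs on different schedules, but your lines seep day and night all season. Constant input is a fair description of your field, and even wetting on level ground removes the need to sample spatial patterns.

Adding the water as precipitation lets Noah intercept some on the canopy, whereas your lines wet the soil directly. This could push the retrieved amount upward, because a constant trickle keeps the modeled leaves wet and evaporating. It is a matter of where the water enters the model, though, and different candidate schedules would not cure it.

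Dew and water in the grass also affect microwave emission. The adjoining plot should expose errors the two areas share, although greener irrigated grass still relies on your usual vegetation correction. Your own weather station makes it unlikely that missed rain will be counted as irrigation. At high application rates, extra water increasingly drains away with little change in surface moisture, so I would expect a wider upper uncertainty bound if the loam stays very wet.

That leaves essentially one unknown, the seepage rate, and 150 runs cover one dimension well. A range of 0 to 10 mm per day, for example, gives steps of about 0.07 mm per day, probably finer than your observations can distinguish. Because the true rate is steady, runs near it also carry realistic soil moisture from one window into the next.

I am fairly confident the simple allocation is best. Give each run a different constant rate, evenly spaced in probability across the prior your synthetic tests support, and spend none on timing. Weight the runs in each 20-day window and sum the weighted amounts for the season. Before launching, check canopy evaporation in one of those synthetic runs, and let the added water bypass interception if the loss is appreciable.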